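Detection depends on some particular feature, and variants without it go uncounted. A database search can miss the gene ail in Yersinia enterocolitica while finding it in a sister species, probably because the reference copy is too dissimilar. Carriers are then listed as non-carriers.

A PCR test for one Listeria lineage similarly rejects true members that have lost its marker gene, although their genomes are otherwise almost identical to the strain being traced. In each case, a negative excludes only one version of the target.

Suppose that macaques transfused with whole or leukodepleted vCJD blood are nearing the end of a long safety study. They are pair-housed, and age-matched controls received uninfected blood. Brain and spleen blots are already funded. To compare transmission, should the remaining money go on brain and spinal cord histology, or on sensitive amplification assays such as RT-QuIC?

Both the blots and amplification look for properties of classical prions, and extra sensitivity helps little when the property is lacking. Spinal disease is the counterpart of the divergent gene or markerless isolate. Evidence in macaques is thin, but leukodepleted blood can cause it without classical vCJD, and amplification usually misses it. Leukodepletion would then look too protective.

Choose histology. In mice, abnormal prion protein can appear only on cord immunostaining, or be undetectable despite transmissible disease, so look for both deposits and lesions. Fix brain and cervical, thoracic and lumbar cord from every macaque, however healthy, and read sections blind against the controls. Count specific deposits as infection, and retain unexplained signs or lesions as suspected disease, whatever any amplification assay says.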